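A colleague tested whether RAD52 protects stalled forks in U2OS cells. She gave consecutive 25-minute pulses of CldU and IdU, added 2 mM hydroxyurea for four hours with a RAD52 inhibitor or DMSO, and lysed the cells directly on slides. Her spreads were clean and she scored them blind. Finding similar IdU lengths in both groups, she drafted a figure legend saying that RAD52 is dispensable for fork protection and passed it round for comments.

The scoring is careful, but the legend claims more than these slides can show. Antibodies light up a tract even when only one of its labelled strands remains. RAD52 inhibition appears to leave exactly this kind of remnant after MRE11 attacks a reversed fork, so degraded forks can look full length.

She should repeat the experiment with an S1 nuclease digestion to remove the single-stranded remnant. DMSO and inhibitor cultures each need a partner containing 50 µM mirin, alongside unstalled controls. After treatment, she should permeabilise the attached cells for 5–10 minutes, wash, and incubate matched dishes in S1 buffer with or without 20 U/mL enzyme for 30 minutes at 37°C before scraping and spreading.

The decisive comparison is digested inhibitor against digested DMSO. Shortening that needs S1 and disappears with mirin would overturn her legend. Native IdU staining should confirm exposed nascent DNA, because daughter-strand gaps are also cleaved, and neutral comets should exclude breakage. Support for this RAD52 effect is still narrow, so she needs independent U2OS repeats whichever way it falls.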